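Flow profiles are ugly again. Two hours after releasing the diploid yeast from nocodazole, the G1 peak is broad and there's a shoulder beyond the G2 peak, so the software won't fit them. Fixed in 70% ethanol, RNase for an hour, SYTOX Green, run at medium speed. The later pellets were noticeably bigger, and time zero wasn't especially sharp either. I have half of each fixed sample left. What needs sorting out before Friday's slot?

Sort out the sample preparation first, since time zero was poor too. The likeliest problems are too many cells for the dye in the later samples, incomplete digestion, and clumps producing the shoulder. You can address all three with your leftovers.

Count them and take about two million cells per tube. Wash into 50 mM sodium citrate, digest with 0.25 mg/ml RNase A at 37°C overnight, then add proteinase K to about 0.5 mg/ml for an hour at 50°C. Sonicate briefly, check under the microscope that the cells have separated, and stain in 1 ml of 1 to 2 µM SYTOX Green from one master mix. Prepare an untreated log-phase diploid alongside to locate the peaks.

On Friday, run at the lowest speed on a linear scale, gate singlets by fluorescence area against width, and collect at least 20,000.

If the control is also broad, check the instrument with beads. If only the released cells keep the shoulder, look at them. Unseparated cells that have replicated again need more sonication, while oversized cells carry more background. A shoulder in single, normal-sized cells could be real aneuploidy from nocodazole, so try a shorter arrest. Fitting models often struggle with synchronised yeast anyway, and simple gates plus budding counts are a reasonable substitute.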